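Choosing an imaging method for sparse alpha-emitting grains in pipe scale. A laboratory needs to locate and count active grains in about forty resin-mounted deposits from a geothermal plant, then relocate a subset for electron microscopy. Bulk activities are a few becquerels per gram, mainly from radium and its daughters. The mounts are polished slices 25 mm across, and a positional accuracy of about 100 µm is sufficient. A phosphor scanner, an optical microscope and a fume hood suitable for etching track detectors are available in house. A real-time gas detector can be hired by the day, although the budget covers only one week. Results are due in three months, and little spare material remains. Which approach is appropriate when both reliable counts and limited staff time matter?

CR-39 track detectors are the best fit. They record alphas with very low background, locate grains well within 100 µm, and expose all forty mounts at once, unattended and without consuming material.

1. Clean the mounts and give each three asymmetric reference marks. Clamp CR-39 against each face and transfer the marks to it.

2. Pilot four mounts spanning the activity range for 3 and then 14 days, alongside a resin blank. Aim for at least 10 to 20 tracks from the weakest grains of interest.

3. Etch in about 6 M NaOH at 70 °C for six hours.

4. Expose the full set for the chosen time, probably two to four weeks, with blanks. Keep contact tight, because radon in air gaps adds diffuse tracks.

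5. Image at low magnification and count clusters in ImageJ using one rule relative to local background. Repeat several mounts to confirm that clusters recur.

6. Mirror the images before overlaying them for electron microscopy, and carbon coat last.

This should take about eight weeks, with microscopy the main labor. A good flatbed scanner can speed up finding dense clusters.

Phosphor plates are useful for quick ranking, but beta response blurs neighboring grains. Hiring the gas detector is better if the pilot shows that counting is too laborious, or clusters are hard to separate from uniformly active scale, so keep that week in reserve.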